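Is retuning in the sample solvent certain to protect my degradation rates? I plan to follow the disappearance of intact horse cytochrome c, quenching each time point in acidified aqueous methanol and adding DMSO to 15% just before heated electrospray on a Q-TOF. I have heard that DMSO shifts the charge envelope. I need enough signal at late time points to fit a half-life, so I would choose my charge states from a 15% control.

A quick run with DMSO-free windows could put late samples below detection while measurable protein remains at higher m/z. Charge falls above roughly 3% DMSO, by one to three near 15%. Your control reliably shows where the strongest peaks are, but cannot promise enough sensitivity for every time point. Results vary from lab to lab, so compare full envelopes with and without DMSO yourself, leaving extra room at high m/z. Then use the states that are strongest at 15% for the whole time course, and fit only the points you can quantify.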